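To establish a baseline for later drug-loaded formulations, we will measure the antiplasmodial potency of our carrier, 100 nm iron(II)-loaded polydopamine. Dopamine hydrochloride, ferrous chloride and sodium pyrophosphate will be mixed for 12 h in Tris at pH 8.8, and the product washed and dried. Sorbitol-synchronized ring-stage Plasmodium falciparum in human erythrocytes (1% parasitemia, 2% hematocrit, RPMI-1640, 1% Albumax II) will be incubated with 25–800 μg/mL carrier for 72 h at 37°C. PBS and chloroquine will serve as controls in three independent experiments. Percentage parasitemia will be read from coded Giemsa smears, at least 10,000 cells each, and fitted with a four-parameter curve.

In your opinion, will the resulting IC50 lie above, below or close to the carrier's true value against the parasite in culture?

The readout is percentage parasitemia, a ratio of infected cells to all red cells counted. That matters because an iron-releasing particle at up to 800 μg/mL might lyse some erythrocytes. However, losing infected and uninfected cells alike leaves the ratio unchanged. To mimic potency, lysis would have to be extensive enough to impair reinvasion, which is unlikely: washed polydopamine is generally gentle on red cells, its catechols bind iron, and uninfected cells initially outnumber infected ones 99 to one. Coded smears also avoid the interference that this dark material causes in optical plate assays. Provided the doses bracket half-maximal inhibition, the IC50 should lie close to the true value in culture.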